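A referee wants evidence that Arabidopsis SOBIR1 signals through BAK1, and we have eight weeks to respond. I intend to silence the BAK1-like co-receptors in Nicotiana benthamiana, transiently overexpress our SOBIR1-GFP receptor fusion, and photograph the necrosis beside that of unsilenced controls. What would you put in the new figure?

Lead with a SOBIR1 blot, immunoprecipitated from equal total protein at roughly 40 hours. That knockdown leaves N. benthamiana with less overexpressed SOBIR1 as well as less necrosis, and photographs cannot tell you how much one explains the other.

Sow extra plants now and leave them unsilenced. If your blot confirms the drop, use them to compare the interfering BAK1 variants D416N and C408Y with wild-type BAK1. At two days, check SOBIR1 levels again and calculate its phosphorylation per unit of protein, as Pro-Q Diamond over Sypro Ruby staining. Photograph at three days, and build the figure from treatments with comparable receptor levels.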